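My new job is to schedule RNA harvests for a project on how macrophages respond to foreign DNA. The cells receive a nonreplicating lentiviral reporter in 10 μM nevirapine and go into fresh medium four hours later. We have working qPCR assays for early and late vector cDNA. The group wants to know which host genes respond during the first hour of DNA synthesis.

Ordinarily I would harvest an hour after changing the medium, but there may be almost no new DNA by then. Suppression can outlast nevirapine removal, so I will provisionally expect a flat or sluggish curve. The evidence is slim and macrophages may differ. I will first measure both cDNAs at removal, hourly and the next day in pulsed, untreated and continuously treated cells, using one untreated reference. Removal counts as the start only if pulsed cells promptly outpace the continuous control and approach the initial untreated slope. Otherwise, the harvests must follow the measured rise.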